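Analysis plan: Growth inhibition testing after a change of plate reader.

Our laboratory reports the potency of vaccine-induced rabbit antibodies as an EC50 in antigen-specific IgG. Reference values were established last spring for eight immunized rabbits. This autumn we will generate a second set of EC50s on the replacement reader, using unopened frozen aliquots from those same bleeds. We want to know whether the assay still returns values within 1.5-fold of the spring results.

Concurrent immunization is required when vaccines would otherwise be compared across cohorts, whose antibodies can differ in potency despite identical treatment. Here both datasets come from the same bleeds, so no cohort difference can enter, and the stored aliquots suffice. We will subtract each rabbit's spring log EC50 from its autumn value, calculate the mean and paired confidence interval, and back-transform them. The assay passes if the interval lies between 0.67 and 1.5. A shift will prompt checks of measurement and storage. No further rabbits will be immunized.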